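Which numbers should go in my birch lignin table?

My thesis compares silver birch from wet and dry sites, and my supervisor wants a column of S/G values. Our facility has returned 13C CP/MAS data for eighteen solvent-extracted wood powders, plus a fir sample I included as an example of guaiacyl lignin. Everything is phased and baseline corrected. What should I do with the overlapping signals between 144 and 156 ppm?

Model them as three peaks and report the area ratio S/G = A(153) / [A(148.5) + A(146.5)]. Refine the model on a typical birch, including overlapping neighbors, then hold centers, widths and lineshapes constant so that only heights vary across all eighteen.

Resist using fir as a G template to subtract. The ordering would largely survive, but ratios would fall by around half and site differences would shrink, probably because fir's own intensity at 153 ppm cancels genuine S signal. Experience across labs is mixed, so confirm several table entries with HSQC.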